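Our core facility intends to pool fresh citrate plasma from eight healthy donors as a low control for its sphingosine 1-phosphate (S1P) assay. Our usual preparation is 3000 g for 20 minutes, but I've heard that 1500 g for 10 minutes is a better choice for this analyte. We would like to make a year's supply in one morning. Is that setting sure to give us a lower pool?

No, it isn't certain. A moderate spin that removes most platelets reads slightly below a long, hard one in healthy citrate plasma, but labs' experiences conflict, and faster sometimes reads lower.

Before pooling, process several donors' blood both ways without delay, then count platelets and assay S1P. If the moderate spin leaves many platelets, try giving the separated plasma 15,000 g for 10 minutes before freezing, and compare again to see whether S1P changes. If it leaves few, make your pool with it and assign the target from your own measurements.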